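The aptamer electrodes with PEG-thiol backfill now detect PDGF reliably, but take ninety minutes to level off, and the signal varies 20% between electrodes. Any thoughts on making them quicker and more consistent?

My best bet is that the aptamer layer is too crowded and its density varies between electrodes, which could explain both problems. Slow delivery of PDGF to the surface is the other strong candidate, so first compare a stirred sample with a still one. If stirring helps substantially, tackle transport first.

1. Optimise the aptamer density. PDGF is bulky, and tightly packed probes hinder binding. Try depositing at about 25, 100 and 500 nM, using freshly TCEP-reduced aptamer and fixed time and salt concentration. Measure coverage from the redox label's charge, if you have one, and reject outliers.

2. Control the mixing. At low concentrations, protein is depleted near the electrode, and diffusion alone can take an hour or more. Use steady stirring or flow at a fixed temperature, with low-binding tubes and about 0.1% BSA, because PDGF sticks to plastic.

3. Check the backfill length. Long PEG can shield the aptamer or hinder its folding. Compare a short thiol with three to six ethylene glycol units, or add a spacer to the aptamer. Mercaptohexanol is a useful benchmark, although it resists fouling less well.

4. Standardise the gold. Clean it by cycling in sulfuric acid until the voltammogram is stable, calculate the real area from the oxide reduction peak, and deposit the aptamer immediately.

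Express each response relative to that electrode's own baseline, which often removes much of the scatter. Also run a buffer-only electrode for the full ninety minutes. If it drifts too, some of the apparent binding is the monolayer settling, and you should equilibrate it before adding sample.

If the response remains slow, you needn't wait for the plateau. Calibrate on the initial slope or a precisely timed reading at 15 to 20 minutes, accepting some loss of sensitivity.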